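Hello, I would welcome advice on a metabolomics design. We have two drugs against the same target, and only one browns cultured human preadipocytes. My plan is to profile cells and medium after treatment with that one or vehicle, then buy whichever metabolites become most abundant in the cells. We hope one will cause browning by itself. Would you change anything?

Your unused second drug is the valuable detail, because it lets you set aside changes that occur without browning. Include it, and prioritize metabolites that only the browning drug shifts, whether upward or downward. In human preadipocytes, a metabolite can fall in the cells, rise in the medium below the normal intensity cutoff, and still cause browning when added, so your purchasing rule could exclude it. Check each candidate in the raw medium files, then titrate the drug-specific ones first, with vehicle, a positive control and a viability assay.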